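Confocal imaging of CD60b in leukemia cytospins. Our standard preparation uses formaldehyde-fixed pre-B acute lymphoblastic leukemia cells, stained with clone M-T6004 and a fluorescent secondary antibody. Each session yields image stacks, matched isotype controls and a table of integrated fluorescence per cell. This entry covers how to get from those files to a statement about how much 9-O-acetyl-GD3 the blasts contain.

1. Record the fluorescence as antibody reactivity. Anti-9-O-acetyl-GD3 antibodies also bind glycoproteins, so images may overstate the ganglioside by an unknown amount. Isotype controls cannot reveal this.

2. Lyse matched, unfixed cells in 1% Triton X-100 at pH 7.4 and blot with the imaging antibody. Enough protein-bound O-acetyl sialic acid survives SDS-PAGE and transfer to be detected. Expect numerous bands with M-T6004 or D1.1, including ones near 100 and 75 kDa. These sizes come mainly from one line, so check yours.

3. Immunoprecipitate nucleolin and blot it with M-T6004. Sialylated nucleolin is the expected component at 100 kDa, but size alone cannot identify it.

4. Treat replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer, then apply a probe for 9-O-acetyl sialic acid. Loss only with active enzyme demonstrates the modification. Test the antibody separately, because its binding may not require it.

5. Measure the ganglioside in a lipid extract by thin-layer immuno-overlay or mass spectrometry, since imaging cannot distinguish the carriers. Avoid alkali, which removes O-acetyl groups.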